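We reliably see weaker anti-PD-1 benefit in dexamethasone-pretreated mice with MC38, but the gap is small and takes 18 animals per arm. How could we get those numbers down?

Your best chance is to widen the gap, since sample size falls with the square of the effect. A gap 40% larger at the same variance would take you from 18 to about 10 per arm.

1. Continue dexamethasone through anti-PD-1 treatment if that fits your question, because its effects fade after withdrawal. Pilot your current dose on both schedules, watching weight and blood T-cell counts.
2. Adjust the starting size so anti-PD-1 alone gives about 50 to 60% inhibition. Very early treatment can succeed even in impaired mice.
3. Reduce scatter by using one cell bank, one injector and one blinded measurer. Randomize within a narrow window, such as 60 to 100 mm³, and spread treatments across cages.
4. Analyze all log tumor volumes in a mixed model, testing whether dexamethasone changes the effect of anti-PD-1 on growth rate. Keep the dexamethasone plus isotype arm, since you need it for that comparison.

Try the fourth step on your existing data first, as it costs no mice, then simulate power at 10, 12 and 14 per arm. If pretreatment alone is the question and the gap stays small, 18 may simply be the right number. A two-stage design with prespecified stopping rules can still lower average use.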